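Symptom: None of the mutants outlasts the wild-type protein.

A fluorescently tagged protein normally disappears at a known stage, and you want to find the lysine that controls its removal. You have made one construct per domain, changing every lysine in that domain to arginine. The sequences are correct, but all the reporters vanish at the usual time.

Do not cross off any domain yet. A block mutant can vanish on time even when one of its substitutions, made alone, would stabilize the protein. The other changes may weaken the fold or open another route to degradation. The cause and frequency of this masking are unknown, and extra lines cannot reveal it because they carry the same construct.

Rank the lysines by observed ubiquitination, from another tissue if necessary, including those in negative blocks. Conservation and surface exposure are weaker substitutes. Mutate the leaders singly and as one small set, changing as little as possible in each folded domain.

Compare each mutant's abundance with wild type before degradation begins and in cells that normally keep the protein. Disappearance means little if the mutant starts dim, although normal brightness does not exclude masking. Then score the fraction of stage-matched cells retaining signal in each independent line.

If the set persists, test the suspected site against the remaining sites. If every single mutant fails, try small combinations, since lysines can act redundantly.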